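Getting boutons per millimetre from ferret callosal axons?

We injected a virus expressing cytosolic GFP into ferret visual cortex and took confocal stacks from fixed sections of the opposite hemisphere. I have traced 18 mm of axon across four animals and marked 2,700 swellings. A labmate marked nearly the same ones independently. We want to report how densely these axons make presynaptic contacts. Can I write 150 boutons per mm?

**Best answer**

You can write 150 varicosities per mm. GFP shows axonal volume, so a swelling may be a synaptic bouton, a bulge around a mitochondrion or an empty thickening. Synapses on smooth shaft go uncounted. Your labmate sees the same shapes, so agreement removes neither error. Nor should you trust a size cutoff, since even large swellings can lack synapses.

Bouton density is p × N / (s × L), where N is the count, L is axon length, p is the fraction of varicosities that are synaptic, and s is the fraction of presynaptic sites detected optically.

The non-synaptic share can be under a tenth or over a third. Labs differ, and it is unknown whether pathway or method is responsible, so check your own axons by electron microscopy (EM):

1. Image axons and labelled blood vessels by confocal, then collect volume EM of the same tissue, at least 40–50 µm on each side.
2. Fit an affine registration to vessel branch points.
3. Trace the EM axons crossing a 5 µm box at your axon's predicted position. Discard any straying more than 5 µm from its path. Usually one remains after about 40 µm, though parallel bundles probably need longer.
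4. Confirm the match with independently marked varicosities, and use them as landmarks for neighbouring axons. Check your optical tracings for errors too.
5. Score each optical varicosity for synaptic specializations to get p, and search the shafts between them to get s.
6. Apply the formula, carrying the uncertainty in both fractions and resampling animals.

Without EM, report the raw density with a labelled sensitivity range. For example, assuming p = 0.6–0.95 and s = 0.7–1 gives about 90–200 boutons per mm. State that these bounds are assumptions, and do not count on the errors cancelling.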